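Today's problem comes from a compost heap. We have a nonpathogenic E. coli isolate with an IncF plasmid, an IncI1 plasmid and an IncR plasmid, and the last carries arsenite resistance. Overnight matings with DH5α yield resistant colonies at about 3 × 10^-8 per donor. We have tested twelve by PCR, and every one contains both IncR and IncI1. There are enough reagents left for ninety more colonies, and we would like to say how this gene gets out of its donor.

You may be tempted to pick ninety more from those plates. But at this frequency, selection can be catching rare accidents, such as fusions and transpositions, and the recipient can determine which accidents you see. Even two recA-deficient laboratory strains can give different products at similar frequencies. More DH5α colonies would only sharpen your picture of DH5α.

So first, and above all, spend those ninety on three recipients. Take DH5α, HB101 and a non-K-12 strain, each with a marker that lets you kill the donor. Grow four independent donor cultures and split each among all three.

Second, type about thirty colonies per recipient, drawn across the matings, for the gene and all three replicons. Seeing a class of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, which is 29 for one in ten. That promise applies only within a recipient. Keep separate tallies, and bring in a fourth strain if they disagree.

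Third, compare plasmid sizes and digests with the donor's. A slightly larger IncI1 that has gained the gene suggests transposition. Two replicons on one molecule mean fusion. A lone IncR doesn't prove self-transfer, since its helper may have stayed behind.

Fourth, transform each kind of product into the same plasmid-free host. Mate it again, into both a common recipient and the one it came from. If the frequency leaps, the slow step was probably the rearrangement, which is now complete. If nothing moves, suspect a missing helper. Dividing the first-round frequency by the conjugative plasmid's own gives a rough rearrangement frequency. Supposing IncI1 transfers at 10^-2, ours would be 3 × 10^-6.

Fifth, test the original IncR alone, with the suspected helper, and with a transfer-defective helper. Transfer only with the intact helper demonstrates dependence. Give detection limits for your negatives.

Be aware that the recipient effect is unexplained and laboratories differ on it. Your parallel matings are how you check it, and their proportions aren't natural rates.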